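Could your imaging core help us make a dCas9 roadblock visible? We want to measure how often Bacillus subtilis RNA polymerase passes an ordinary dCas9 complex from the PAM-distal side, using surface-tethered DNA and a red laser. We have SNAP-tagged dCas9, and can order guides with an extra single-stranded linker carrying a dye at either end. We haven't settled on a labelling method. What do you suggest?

One of those options puts a floppy attachment on the very end of a duplex whose survival you want to measure. When a duplex is undone from its tip, an unpaired continuation probably helps to get the process going, so the label may alter the event it reports.

For you, that tip is the guide's 5′ end, which an oncoming polymerase displaces as it closes the DNA bubble. A linker there could inflate passage, and you would credit the Bacillus enzyme with an ability that your label supplied.

An unpaired 5′ extension is known to weaken the PAM-distal block against E. coli polymerase, though on slim evidence, and we can only suspect the same for yours. Pairing the linker with the displaced DNA strand wouldn't make it neutral either, because bridging the bubble strengthens that block. Put the red dye on the SNAP tag and keep the guide unextended. Check the labelled protein against untagged dCas9 in a bulk run-off assay. If you later need a 5′ linker, first compare guides with and without it at the same target and chase time.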